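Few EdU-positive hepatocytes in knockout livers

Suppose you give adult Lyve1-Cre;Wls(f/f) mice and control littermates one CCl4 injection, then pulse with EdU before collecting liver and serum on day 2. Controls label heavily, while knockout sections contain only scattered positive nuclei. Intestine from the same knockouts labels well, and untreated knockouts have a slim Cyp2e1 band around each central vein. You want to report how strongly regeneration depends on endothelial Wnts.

The likely explanation is that the knockouts had nothing to regenerate. Mice that lack endothelial Wls before a single CCl4 dose have normal day 2 transaminases and no obvious tissue damage. The slim Cyp2e1 band does not imply a corresponding band of necrosis. Nor can you infer protection from a narrow band in general, since some other zonation mutants still sustain injury.

Run ALT/AST on the serum and score necrosis on adjacent H&E sections in both genotypes. If only controls are damaged, report a difference in susceptibility. Those EdU counts do not test the capacity for repair.

To test regeneration, change the experiment as follows.

1. Switch to tamoxifen-naive Cdh5-CreERT2;Wls(f/f) mice and Cre-only littermates, with vehicle groups for each.
2. Inject CCl4 intraperitoneally at 1 μL/g, diluted fourfold in corn oil.
3. Follow with intraperitoneal tamoxifen at 250 mg/kg on three consecutive days.
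4. Confirm that ALT/AST and necrosis are comparable on day 2.

With injury matched, compare the rise in EdU labeling above each genotype's own vehicle baseline.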